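When you estimate nucleotide diversity (π) or between-population distance (Dxy) from reference-mapped genomes of unequal depth, keeping only sites called in all or nearly all genomes looks like a fair way to equalize them. In haploid fruit fly genomes called individually from short reads, this filter sharply lowers diversity. At its strictest, requiring every genome in a large panel, it discards most variation and makes the reference each genome's closest relative. Such strict filtering also weakens the trend of distance with depth, so the data look repaired while becoming more biased.

Diversity falls because sites with missing calls are disproportionately variable. Why they go uncalled is not established. Poor mapping of divergent reads and a caller that favors the reference allele are possible explanations.

The depth problem is real. Without the filter, shallow genomes look too similar to other genomes, and especially to the reference, even when nearly as complete as deep ones. Distance rises steeply with depth, then more gently. Deep genomes without the filter lack this strong pull toward the reference.

To check your own data, quality-mask each genome separately. Calculate each pair's distance as differences divided by sites called in both, including invariant sites. Plot within-population distance and distance to the reference against depth, with and without your completeness filter. Ancestry can mimic a depth effect, so when pooling populations, measure distance to a panel about equally related to them all. Judge the filter by the per-site diversity it retains and by any shift toward the reference, since a flatter trend alone misleads.

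A workable way to handle depth is to analyze genomes above the point where the curve levels off, with no completeness threshold. A mean depth above 25X works in these flies, but take your cutoff from your own plot. Expect a modest slope to remain, and compare its effect with the population differences you want to report. For a population with only one deep genome, you can report π from its deep–shallow pairs relative to depth-matched pairs in a well-sampled population. Don't count on this without a deep genome.

Variation is lost even when one genome may lack a call. Whether this extends to looser thresholds, joint or newer callers, or heterozygous diploids is not established, so check there too.

If your filter lowers per-site diversity or pulls genomes toward the reference, drop it. If unfiltered distance rises with depth, restrict the analysis to deep genomes and replot. If neither happens, keep your pipeline. Either way, a bias shared by all genomes could remain.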